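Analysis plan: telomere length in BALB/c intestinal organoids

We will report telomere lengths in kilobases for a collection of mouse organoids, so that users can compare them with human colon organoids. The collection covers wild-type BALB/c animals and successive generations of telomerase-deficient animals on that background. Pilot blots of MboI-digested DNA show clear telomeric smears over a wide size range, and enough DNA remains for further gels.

A telomeric fragment runs from the last restriction site to the chromosome tip, so it contains subtelomere as well as repeats. In C57BL/6 DNA cut with HinfI, the extra portion is roughly 10 kb, enough to double or triple the apparent length of short telomeres. That figure is not established for BALB/c or MboI, so we will measure our own.

We will quantify digests fluorometrically and load all generations equally on one pulsed-field gel, repeating short samples on a constant-field 0.7% gel. After denaturation and probing, background-subtracted intensities OD at lengths L will give total signal I = ΣOD and mean length M = ΣOD/Σ(OD/L).

Because signal scales with repeat content, fitting M = S + kI within each gel estimates the subtelomeric contribution as the intercept S. Curvature or disagreement between gels will prompt checks for uneven loading and interstitial repeats.

The catalogue will list M − S, its uncertainty and raw M. Human comparators will receive their own correction. Organoids whose M approaches S will be measured by nanopore sequencing.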